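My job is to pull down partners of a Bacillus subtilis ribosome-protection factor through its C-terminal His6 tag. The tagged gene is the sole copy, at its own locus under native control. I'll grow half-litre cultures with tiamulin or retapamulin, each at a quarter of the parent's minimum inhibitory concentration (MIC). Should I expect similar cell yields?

Overexpression is the usual pull-down worry, but a single, natively controlled copy answers that. What remains is that I'm borrowing the unmodified protein's performance for a version with a handle on it. Handles add bulk and can disturb binding. One dye weakens an inhibitor of the enzyme BACE1, possibly by changing its contacts, so that it stains live cells but fails on fixed ones.

My handle sits at the ribosome-contacting end, and it too passes one test while failing another. Tiamulin resistance survives, whereas retapamulin resistance falls around eightfold. That puts my retapamulin dose near twice the real MIC, so I expect a poor harvest from that flask.

Before scaling up, I'll measure parent, tagged and knockout MICs on both drugs, and dose from the tagged values. Protection well above the knockout would suffice for tracking expression, but claims about native binding would need a redesigned tag.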